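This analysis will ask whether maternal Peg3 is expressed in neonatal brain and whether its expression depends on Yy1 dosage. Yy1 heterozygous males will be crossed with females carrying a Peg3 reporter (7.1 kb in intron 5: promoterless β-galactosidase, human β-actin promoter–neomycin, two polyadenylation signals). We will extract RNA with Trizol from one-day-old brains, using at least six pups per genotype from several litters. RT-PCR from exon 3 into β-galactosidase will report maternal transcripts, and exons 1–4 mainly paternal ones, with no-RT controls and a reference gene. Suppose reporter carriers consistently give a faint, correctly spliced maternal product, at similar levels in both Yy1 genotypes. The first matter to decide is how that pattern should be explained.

The reporter is the component most capable of doing something besides its intended job. Its β-actin promoter is active, but it drives neomycin downstream of β-galactosidase, so its transcripts would not contain exon 3 spliced to the reporter. To create that product, the cassette would have to activate an upstream promoter indirectly. Selection cassettes can disturb their neighbours, but this one sits in intron 5, kilobases from the methylated control region around exon 1, and leaves that region intact. A general loss of imprinting should also give a strong signal. Subtle activation remains possible, but it is less economical than slight leakage, or expression in a few cells, detected by a sensitive assay.

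The cassette's splice acceptor and polyadenylation signals capture and terminate transcripts that have already started. They may change RNA stability, so the band cannot give an exact maternal-to-paternal ratio, but they do not initiate transcription. The exon 1–4 product lies upstream of the insertion and will be dominated by the paternal allele.

Trizol can carry over genomic DNA, but DNA would not give the correctly spliced junction, and the no-RT controls check for it. Reverse transcription and PCR could hardly manufacture that same junction consistently. Homogenising whole brain does remove spatial information, so weak expression everywhere looks like stronger expression in a small region. Finally, the Yy1 mutation comes from the father, so the maternal imprint was established with normal Yy1 in every pup.

The best explanation is genuine low-level transcription of maternal Peg3 in neonatal brain, with no detectable effect of losing one Yy1 copy, provided amplification is below plateau. This does not exclude a small or regional effect, or a role for Yy1 in the oocyte. The direct observation concerns the tagged allele, and an allele-specific assay in strain hybrids would confirm its extension to the unmodified gene.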